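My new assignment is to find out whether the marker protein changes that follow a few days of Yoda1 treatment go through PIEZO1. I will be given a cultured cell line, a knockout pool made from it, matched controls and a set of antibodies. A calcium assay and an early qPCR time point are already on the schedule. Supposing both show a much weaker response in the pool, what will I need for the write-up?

These readings form on different clocks: calcium within minutes, transcripts over hours and proteins over days. The quick ones can't answer for the slow one. In low-serum MDA-MB-468 cells, a pooled PIEZO1 knockout wipes out Yoda1's calcium rise and blunts early transcripts, yet some of the vimentin and E-cadherin protein response stays. Often, though, losing the channel does take the late effects with it. With labs getting mixed results, I shouldn't predict either outcome for my line.

So I'll list every protein I mean to make a claim about, with its dose and duration. For each, I'll run Yoda1 against vehicle in pool and controls together, under exactly those conditions. PIEZO1 gets credit for whatever drops out, and a partial drop gets written up as partial.

What about leftovers? A pool may still contain some functioning channel, so I can't call them off-target. My first move would be to try validated null clones on the most important marker and look for a surviving response.

The late harvests in both populations go on the schedule now.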